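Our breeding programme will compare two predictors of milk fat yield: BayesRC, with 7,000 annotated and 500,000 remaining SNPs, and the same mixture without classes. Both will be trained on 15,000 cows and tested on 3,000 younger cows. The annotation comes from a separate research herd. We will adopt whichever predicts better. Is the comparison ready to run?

Colleague's review: Many readers would ask whether the test animals helped to select the annotation, but its separate origin settles that.

The design does set a small class beside an enormous linked one, where weak effects can settle on substitutes. BayesRC may place hundreds or thousands of them outside an annotation that misses nothing. A claim about where the causal variants lie would consequently require simulations on your genotypes.

Your decision, however, rests on measured accuracy. Effects may well leak, but any resulting cost is already included in each model's performance on the younger cows. Knowing how many had leaked would not change which predicted better.

I recommend proceeding as proposed. Train both models on the same 15,000 cows, make the usual convergence checks, and predict the same 3,000 animals. Report the difference in accuracy with its uncertainty, and adopt the better predictor.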